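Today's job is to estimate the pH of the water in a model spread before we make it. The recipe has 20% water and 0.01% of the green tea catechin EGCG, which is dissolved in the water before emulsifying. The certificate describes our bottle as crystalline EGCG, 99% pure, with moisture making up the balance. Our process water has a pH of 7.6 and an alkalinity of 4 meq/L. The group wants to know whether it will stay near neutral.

A water-phase pH arises from the balance between the water's alkalinity and all the acids that dissolve in it. That makes a calculation from catechins unreliable for commercial blends, whose undeclared bulk may contain stabilising acid and bring the pH down to around 4. My bottle holds only EGCG and moisture, so the named compound is the whole preparation. I can calculate in the ordinary way.

The dose is 0.1 g per kilogram divided by 0.20, or 0.5 g/L. At 458 g/mol, that is about 1.1 mmol/L. Taking 6.35 as the carbonic acid pKa, our water holds about 4 mmol/L of bicarbonate and 0.22 mmol/L of carbon dioxide.

If EGCG releases x mmol/L of protons, then pH = 6.35 + log[(4 − x)/(0.22 + x)]. With its first pKa near 8, I also have x = 1.1/[1 + 10^(8 − pH)]. These agree at about x = 0.19 and pH 7.3.

I will report that the water should stay close to neutral, and take the routine reading when we mix it.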